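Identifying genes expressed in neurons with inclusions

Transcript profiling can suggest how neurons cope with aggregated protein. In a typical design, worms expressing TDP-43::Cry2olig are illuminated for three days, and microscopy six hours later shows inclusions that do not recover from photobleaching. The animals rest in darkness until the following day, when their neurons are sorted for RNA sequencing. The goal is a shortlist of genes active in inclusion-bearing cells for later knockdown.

Immobile inclusions can still be temporary. These may dissolve after about twelve dark hours, with fluorescence eventually becoming mainly nuclear, so the shortlist could describe recovery. Because laboratories disagree, measure the lifetime in your strain. Count inclusions per fixed neurite length in separate cohorts at 0, 1, 6, 12, 16 and 24 hours. Subtract age-matched dark-control means and divide by the time-zero difference. Harvest while that ratio remains near one. Until you know it, collect at lights-off and image siblings to confirm inclusions.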